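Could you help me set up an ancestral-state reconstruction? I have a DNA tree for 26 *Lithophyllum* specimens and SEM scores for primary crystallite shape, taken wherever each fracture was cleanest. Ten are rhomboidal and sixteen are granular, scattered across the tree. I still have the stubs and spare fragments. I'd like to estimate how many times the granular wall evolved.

Rescore the character in the hypothallus before fitting anything. Your cleanest fields were probably often perithallus, where *Lithophyllum* crystallites can appear granular although the same individual has regular rhomboids in its hypothallus. Epithallial walls are usually unclear too. A reconstruction would count those differences in imaging position as evolutionary changes.

1. Trace each existing score to its tissue. Set aside any you cannot trace.
2. Return to the vertical fractures at low power and find the basal cells that grew on the substrate. If they are lost, search above buried conceptacles, near the pore canal, for the prostrate cells of a secondary hypothallus. Break spare fragments if necessary, since this step matters most.
3. Collect close-ups along the junctions between hypothallial filaments. Skip cross walls, which have little or no primary mineral.
4. Assess only the outermost crystallites, oriented parallel to the cell membrane. Neither the radial secondary rods nor the grains lining the lumen belong in this character.
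5. Use face-on views to look for thin, crowded rhomboids of about 0.3–0.4 µm, sometimes stacked. Apparent rods tracing the cell outline may be plate edges. Require agreement among several cells.
6. Photograph the perithallus of your first few specimens as well. The case for the hypothallus is thin and findings elsewhere are mixed, so see whether the difference holds in your species.
7. Where no hypothallus turns up, examine epithallial and meristem side walls. Record clear plates under that tissue, and code grains alone as missing data.
8. Run the reconstruction on hypothallial scores only. Published states based on epithallial and meristem walls should stay separate, so image the hypothallus of sequenced outgroups yourself.

If the granular state disappears, you have no origins of it to count. If it persists in well-exposed hypothallial walls, it is worth mapping.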